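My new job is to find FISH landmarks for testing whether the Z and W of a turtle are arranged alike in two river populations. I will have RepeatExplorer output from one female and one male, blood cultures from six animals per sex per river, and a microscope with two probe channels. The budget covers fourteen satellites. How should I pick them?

I could sort by female/male abundance, but that squeezes a whole karyotype into one number. Any such aggregate stays the same when its contents are moved around. It also barely responds to a small component, and follows chance variation in a large one.

For me, the small component is the sex pair and the large one is the autosomes. A satellite near the tip of Z and the centromere of W could score exactly 1, and that is just the landmark I need. A bright W block could score nearly 1 under enough autosomal copies. And my winner, even with megabases of excess, might be an autosomal peculiarity of one turtle. I could call the rivers alike simply for lack of informative landmarks.

So sex bias would miss good probes, and it gets seven places at most. Families qualify with a normalized ratio of at least 2, no male reads, or a ratio under 0.75. I'll work down from the most abundant, keeping female-biased ones even below 0.02% of the genome, as they might mark W alone. For the other places I'll ignore the ratio, taking families from relatives' sex chromosomes, then those clustering with ribosomal DNA, then highly and moderately abundant tandem repeats. I'll map them in both sexes from each river, orienting the arms with a second color.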